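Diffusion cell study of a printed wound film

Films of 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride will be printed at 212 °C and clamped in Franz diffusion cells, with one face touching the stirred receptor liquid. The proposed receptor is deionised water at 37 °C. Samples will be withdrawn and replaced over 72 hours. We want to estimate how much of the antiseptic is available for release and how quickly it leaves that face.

The receptor for releasable drug will be changed to 2 wt% Tween 20. Immersed in this surfactant solution, the blend printed at 210–220 °C loses nearly all its octenidine within three days, while in water it loses almost none. A water receptor would thus risk making a well-stocked film appear to have nothing available.

Release through a single face may take longer, so matched, weighed films will also be shaken in 20 mL of Tween solution or water at 37 °C for 72 hours. The shaken Tween films will supply the releasable total, and the diffusion cells will supply the one-sided rate.

Further cells will contain surfactant-free simulated wound fluid. They are needed because culture media remove no more than about a tenth of the drug from this material, and Tween has not been established as a stand-in for a wound.

Absorbance at 280 nm will be converted using standards in each receptor and drug-free film blanks. Cumulative fraction will equal (current concentration × receptor volume + drug previously withdrawn) / drug load. We will present the Tween and wound-fluid profiles side by side, each named by its receptor.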